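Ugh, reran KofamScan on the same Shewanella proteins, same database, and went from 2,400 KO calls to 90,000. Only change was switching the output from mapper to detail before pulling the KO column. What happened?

You're counting hits that failed the threshold. Mapper output reports only accepted assignments, while detail also lists weak candidates, often many per protein. The accepted rows start with an asterisk, so there's no need to rerun.

- To extract the gene and KO pairs, use `awk '$1=="*" {print $2"\t"$3}' detail.txt > kos.tsv`.
- To count annotated proteins, use `cut -f1 kos.tsv | sort -u | wc -l`.

You should be back at about 2,400, with possibly a few more pairs than proteins because one protein can pass for several KOs. Regenerate any pathway summaries made from the unfiltered list, but keep the detail file, since it's handy for checking near misses when a pathway lacks one step.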